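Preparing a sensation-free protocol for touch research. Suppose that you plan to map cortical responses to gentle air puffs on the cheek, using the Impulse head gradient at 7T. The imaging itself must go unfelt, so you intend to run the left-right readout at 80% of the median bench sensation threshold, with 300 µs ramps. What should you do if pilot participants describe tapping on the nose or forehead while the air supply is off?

Suspect nerve stimulation from the x gradient. On this coil, it acts mainly on the nose and forehead, and its scanner threshold is much lower than bench tests or simulations indicate. At this rise time, the median is near 60% of the bench value, so your setting is about a third above it. The reason for the discrepancy remains uncertain, but you can set a sound limit without it.

Pause the pilot and measure x in the scanner, with the air off and volunteers covering your study's ages. Use the experiment's RF coil at deepest insertion, and locate the glabella relative to isocenter on a localizer. For several rise times, approach first sensation in 20 mT/m increments and finish in 2 mT/m increments. Model the responses by logistic regression with age and axial offset, including people who never feel anything.

Because the readout must go unnoticed and thresholds vary more than twofold, choose an amplitude below those your most sensitive volunteers feel. If that makes imaging too slow, accept some lower-brain resolution loss and place heads 2 cm footward to recover about 40 mT/m.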